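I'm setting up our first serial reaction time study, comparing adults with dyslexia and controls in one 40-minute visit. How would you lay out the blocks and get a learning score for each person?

I'd use a four-key task with two twelve-item second-order conditional sequences, in which predicting the next position requires knowing the previous two. Take a published pair matched on position and transition frequencies, and counterbalance which is trained within each group.

Give 48 random practice trials, then twelve blocks of 96. Blocks 1 to 8 use the trained sequence, 9 the other, 10 the trained, 11 the other and 12 the trained again. Two transfer blocks give a steadier score than one. Keep the target on until the correct key is pressed, wait 250 ms before the next, and vary each block's starting point. With 20-second rests, this takes about 20 minutes, leaving time for consent, a brief reading test and an awareness check. Use spatial targets and spoken instructions so that reading isn't a factor, and don't mention the pattern until afterwards.

For scoring, drop errors, the trial after each error, the first two trials of each block and responses under 100 ms or over 2,000 ms. Take each person's median reaction time per block, then subtract the average of blocks 8, 10 and 12 from the average of 9 and 11. Controls typically slow by several tens of milliseconds. Overall speeding up is a poor measure because it includes getting used to the keys. Since the dyslexia group may be slower generally, also express the score as a percentage of trained reaction time, and check accuracy.

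People can start adjusting to each switch within two or three repetitions, shrinking that score, so omit the first three repetitions of blocks 10 and 12. Also plan an initial cost: the median of trials 3 to 26 in block 9 minus the same in block 8. That window is a rough default and noisier, so plot each group by repetition and prefer the block score if the transfer curves are flat.

If awareness is a major concern, use a probabilistic version, with 85% of trials following the trained sequence and 15% the alternative. It is harder to notice and tracks learning throughout, although effects are smaller.

Individual scores are noisy, so rely on the group comparison. You need about 64 per group for 80% power to detect half a standard deviation. Record ADHD, which often accompanies dyslexia, and pilot five or six people first, checking in the saved files that the sequence really switches.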